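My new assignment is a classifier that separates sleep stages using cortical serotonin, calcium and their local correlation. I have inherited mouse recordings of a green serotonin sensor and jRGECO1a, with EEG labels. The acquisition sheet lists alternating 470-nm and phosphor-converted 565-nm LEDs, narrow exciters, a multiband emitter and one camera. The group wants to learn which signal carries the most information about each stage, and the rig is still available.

I should get a 450-nm longpass into the 565-nm light path before training anything. That LED also emits around 425 nm, where its exciter may be transparent. The serotonin sensor could therefore be contributing baseline, ligand responses and blood-related fluctuations to the calcium frames. Hemodynamics vary with sleep stage, so a classifier could score well while I credit the wrong signal.

First, I will overlay both LEDs' complete spectra on their filters' transmission curves and see whether any dichroic removes violet. Verified blocking would make the extra filter unnecessary.

Second, I will record a green-only animal with and without the longpass. There is too little evidence to guess the leak's size. If the 565-nm image dims more than passband losses predict, I will request fresh training data. Standard red-from-green subtraction cannot rescue the old files, because its reference would be contaminated.

Third, I will calibrate the corrected rig with purified green protein, red protein and a buffer blank, varying power and exposure. Energy is E = power × exposure, and each protein's illumination ratio is R = E(off-peak)/E(on-peak), with on-peak meaning its own LED. At each R, the slope of off-peak against on-peak fluorescence, both blank-subtracted, gives C. I need C at our recording settings.

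Fourth, I will check that green-into-red is now negligible. Red-into-green may remain at several percent, since blue light itself excites jRGECO1a.

Fifth, if that is substantial beside our serotonin signal, I will calculate F470 − C(red) × F565 on intensities, ahead of ΔF/F. Otherwise I will skip it, as it adds noise and ignores hemoglobin absorption.

Finally, I will vary C and watch for a negative zero-lag dip in the cross-correlation, which suggests overcorrection. Real covariation is possible, so zero correlation is no target. A serotonin-insensitive sensor can test anything doubtful. After that, I can build the features.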